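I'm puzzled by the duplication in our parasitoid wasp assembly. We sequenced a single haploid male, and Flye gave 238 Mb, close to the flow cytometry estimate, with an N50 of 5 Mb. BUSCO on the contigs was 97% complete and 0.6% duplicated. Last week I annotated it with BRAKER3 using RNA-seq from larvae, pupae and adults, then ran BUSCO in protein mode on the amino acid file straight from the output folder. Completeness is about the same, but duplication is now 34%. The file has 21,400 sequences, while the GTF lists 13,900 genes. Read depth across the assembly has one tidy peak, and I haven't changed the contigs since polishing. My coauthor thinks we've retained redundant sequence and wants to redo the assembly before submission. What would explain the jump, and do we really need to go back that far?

The jump almost certainly comes from alternative isoforms, and you don't need to reassemble. BRAKER3 writes a protein for every predicted transcript, which explains 21,400 sequences from 13,900 genes. In protein mode, BUSCO counts multiple isoforms of one gene as duplicates. A haploid male has no second haplotype to retain, and your assembly size, single depth peak and 0.6% genomic duplication all argue against redundancy.

1. Keep the longest coding isoform of each gene by running agat_sp_keep_longest_isoform.pl from AGAT on the GTF.

2. Extract proteins from the filtered annotation with gffread -y, supplying the genome with -g. You should get about 13,900 sequences.

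3. Rerun BUSCO in protein mode with the same version and lineage. Duplication should fall to around 1%, with little change in completeness.

For a quick demonstration to your coauthor, look at the duplicated entries in the existing full_table.tsv. They should mostly be transcripts of the same gene, such as g123.t1 and g123.t2. If duplication stays high after filtering, check that the sequence count really dropped and that transcripts were grouped under the correct gene IDs.

Submit the full annotation with its isoforms, and report BUSCO for both the genome and the set with one protein per gene.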